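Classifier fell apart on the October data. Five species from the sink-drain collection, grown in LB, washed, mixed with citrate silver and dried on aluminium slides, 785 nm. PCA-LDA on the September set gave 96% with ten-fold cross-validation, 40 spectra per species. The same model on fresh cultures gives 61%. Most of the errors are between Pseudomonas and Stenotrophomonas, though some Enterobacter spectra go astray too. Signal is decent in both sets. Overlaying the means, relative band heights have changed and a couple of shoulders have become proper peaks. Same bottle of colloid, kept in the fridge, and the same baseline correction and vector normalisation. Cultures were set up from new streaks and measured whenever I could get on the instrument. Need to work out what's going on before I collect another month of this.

My best bet is that the cells were in a different physiological state. At 785 nm, bacterial SERS usually comes largely from purines that the cells release, and the mixture changes with growth phase and time spent in water. That would alter band ratios while leaving the signal strong.

The 96% was probably optimistic too. If spectra from one culture landed in both training and test folds, the model could score by recognising the preparation.

I'd work through the causes in this order:

1. Culture age and handling probably varied with instrument access. Fix the inoculum, temperature and growth time, say 18 hours from a 1:100 dilution. Wash three times, adjust to the same OD and add silver after a fixed interval. Dry the spots straight away and measure at a consistent delay, booking the instrument before you inoculate. If your Pseudomonas is P. aeruginosa, also check the changed bands against pyocyanin on your colloid (near 1350, 1560 and 1600 cm⁻¹). Drying appears to release what the cells hold, so in some strains this pigment can dominate late exponential harvests despite washing, yet barely show in older, blue-green cultures.
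2. The colloid may have aged, even in the fridge. Look for a broader UV-vis peak or a red tail, and compare it with a fresh batch. If it has changed, replace it and check each session with 1 µM adenine plus salt.
3. The instrument may have drifted, though this explains new peaks less well. Check silicon at 520.7 cm⁻¹ and confirm the laser power, since overheating also changes spectra.

To separate these, harvest Pseudomonas and Stenotrophomonas at about 6, 18 and 24 hours, staggered to finish together. Mix each with old and fresh colloid, both immediately and two hours after washing, and include colloid blanks. Project the spectra onto your September PCA and see which factor reproduces the October shift. Keep the harvest time that separates the pair most reproducibly.

Then collect at least five independent cultures per species across different days, with all five species in every session. About 15 spectra each is plenty. Validate by leaving out whole days, fitting the PCA within each fold.

Keep both existing sets, as they capture useful variation. If that pair still overlaps under controlled conditions, give it a separate second-stage classifier.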